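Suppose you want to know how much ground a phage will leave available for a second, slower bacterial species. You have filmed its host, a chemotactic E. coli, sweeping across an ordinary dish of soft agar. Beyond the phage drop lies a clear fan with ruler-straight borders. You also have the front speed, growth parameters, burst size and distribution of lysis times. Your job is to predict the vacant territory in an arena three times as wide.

Think about what is left in that fan. The hosts died before consuming the attractant, so the survivors on either side sense a gradient pointing inward. Given room, they can curve around and meet. The infection persists at their junction, fed by converging hosts, but clears only a ribbon. Extend the straight borders and you may promise your second species far too much territory.

To predict the area, write reaction-diffusion-advection equations for hosts, infected cells, phage and resources. Two choices matter most, since getting either wrong can keep your simulated fan open. First, track nutrient R and attractant a separately. Second, pass infected cells through L ≈ 1/CV² successive stages, where CV is the standard deviation of the latent period divided by its mean.

Next, tie infection to nutrition. Define f = R/(R+K), with K the half-saturation constant for growth. Use lysis rate ηf and burst size 1+βf, where η and 1+β are the values in rich conditions. Without this, clearing spreads too fast behind the front.

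Let infected cells eat and swim, but not divide. Give cells the drift χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is chemotactic responsiveness and a₋ and a₊ are the sensing limits. Fade out phage reactions smoothly below one virion per grid cell, so that fractions of a particle cannot start infections.

Now fit χ and bacterial diffusion to your front speed. Compare successive predicted outlines with about 48 hours of images from an oil-covered 24-cm plate, inoculated near a corner with phage about 2 cm ahead. Predict a different layout without refitting. Only after that should you add up the vacant area.

Vary the infected cells' responsiveness as well. Stable transport appears to need roughly 80% of normal, but that figure rests on simulation alone. And remember that this forecast covers lytic phage over days on uniform agar, with no allowance for resistant mutants.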